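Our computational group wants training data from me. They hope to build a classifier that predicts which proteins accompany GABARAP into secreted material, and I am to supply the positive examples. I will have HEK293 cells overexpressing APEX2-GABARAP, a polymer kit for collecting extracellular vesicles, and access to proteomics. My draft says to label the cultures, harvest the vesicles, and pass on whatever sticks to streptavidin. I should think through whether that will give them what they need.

My draft would train their model on background. Biotin-phenol and peroxide added to these cultures label the cells, but the vesicles remain without detectable biotinylation. The beads would still catch naturally biotinylated proteins, so I could get a list and never notice. Neither a strong cell blot nor finding the fusion in the vesicle preparation would validate it.

I need to isolate first, since pelleted vesicles do label. After 48 h with exosome-depleted serum, I will take the untouched medium through 300 × g for 10 min and 2,000 × g for 20 min, concentrate it tenfold, and precipitate it. The pellet stays intact during labelling and quenching, with live-cell conditions as my starting point. Cells get their own reaction. My RIPA lysate blots will include a no-peroxide pellet and cover biotin, fusion, Alix, CD81 and calnexin.

Because the kit also collects non-vesicular material, I will call the class "captured from the vesicle preparation". The positives I hand over will be proteins from labelled pellets that are enriched against both the flow-through and an unlabelled pellet's pulldown.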